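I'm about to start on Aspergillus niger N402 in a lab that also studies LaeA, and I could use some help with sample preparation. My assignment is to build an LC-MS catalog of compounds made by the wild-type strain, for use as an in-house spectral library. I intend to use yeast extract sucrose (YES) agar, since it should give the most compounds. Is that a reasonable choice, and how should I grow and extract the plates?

Yes, that medium suits your purpose. It causes trouble when a laeA mutant is compared with its parent, because it can conceal losses that appear on Czapek yeast autolysate agar. Your catalog involves only the wild type, so there is no mutant loss to conceal.

Incubate the plates for seven days at 25 °C in darkness, then cut three plugs of about 0.6 cm². Extract them with ethyl acetate, dichloromethane and methanol, dry the extract, and redissolve it in methanol for LC-MS. Go ahead on YES, and note the growth conditions with each library entry.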